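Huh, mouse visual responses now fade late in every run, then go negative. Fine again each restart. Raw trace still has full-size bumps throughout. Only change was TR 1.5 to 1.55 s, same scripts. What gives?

My bet is that something still assumes a TR of 1.5 s, so your model is drifting out of step with perfectly good responses. The error grows by 50 ms per volume, reaching 10 s after 200 volumes. The fit weakens, turns negative as the offset approaches half a stimulus cycle, and resets with each run. Adaptation or poor physiology would shrink the raw bumps too.

Look for a hardcoded 1.5 in the design matrix, onset conversion, slice timing and filtering, and check the NIfTI header. Then overlay the regressor on the raw visual cortex trace from one run. They should start together and slide steadily apart.

The fix depends on how the stimulus was timed. If it ran on its own clock, keep the onsets in seconds and refit with 1.55. If it counted scanner triggers, the blocks stretched too, so rebuild onsets and durations from the volume counts at 1.55 s each. Either way, your existing data should be recoverable.

If drift remains, measure the true volume interval from trigger timestamps, since gating or added delays can make it longer than the nominal TR. Without timestamps, use the bump spacing in volumes to estimate it on one run, then verify on another. For future scans, record the triggers and a photodiode on the same device and build onsets from those.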